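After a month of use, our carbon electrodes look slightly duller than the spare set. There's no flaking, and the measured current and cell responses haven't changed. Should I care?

No, slight dulling is normal for carbon electrodes after a month of use. It usually reflects mild surface oxidation or a thin film of protein and salts from the medium. With no flaking and with unchanged current and cell responses, you can keep using them.

Just rinse them after each run, soak them in a few changes of distilled water to draw out salts and electrolysis products, and let them dry before sterilizing as usual. Don't polish them for appearance, since that changes a surface that is working well, and avoid detergents or bleach, which porous carbon can absorb and later release into your cultures.

If your stimulator regulates current, glance at the voltage occasionally, because it will compensate for rising resistance without the current changing. Bring out the spares if that voltage climbs steadily, the current drops at a fixed voltage, or the carbon starts to soften or shed particles.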